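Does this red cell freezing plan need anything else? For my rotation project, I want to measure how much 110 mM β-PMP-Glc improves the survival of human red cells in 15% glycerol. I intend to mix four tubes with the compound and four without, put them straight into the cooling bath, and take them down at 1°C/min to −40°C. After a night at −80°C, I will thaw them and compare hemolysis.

Add a timed 5–10 minutes at room temperature between mixing and cooling, with the same interval for all eight tubes. Going straight into the bath throws away the benefit of 110 mM β-PMP-Glc and leaves only about a fifth of the cells intact, so you would wrongly conclude that it doesn't protect. A short wait on ice fails in the same way. With the warm incubation, expect about half to survive, against roughly a third in glycerol alone. Stagger your mixing so that each tube gets, say, eight minutes.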